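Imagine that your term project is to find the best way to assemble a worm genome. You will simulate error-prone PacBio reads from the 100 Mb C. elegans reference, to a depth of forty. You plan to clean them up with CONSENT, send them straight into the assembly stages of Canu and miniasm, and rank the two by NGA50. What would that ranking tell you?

It would mostly tell you that you had fed Canu the wrong thing. Let CONSENT stand in for Canu's own correction on these reads, and NGA50 drops to under a tenth of what raw reads would give. Nobody knows why yet. And miniasm won't warn you, because it handles that very same file far better.

Could you catch the problem from assembly size? Do compare the total, and the amount in contigs above 50 kb, with 100 Mb. A big shortfall means you restart from raw reads before touching a setting. But you can have all the length and still have lost the contiguity.

So think in whole pipelines. Your first is Canu, starting from raw reads and correcting them itself. Your second is CONSENT and then miniasm, and on simulated worm reads you should expect the first to beat it. Your third is miniasm on raw reads followed by polishing, since some correctors break up miniasm assemblies as well. Run those three, and pick your winner on NGA50 and base accuracy together.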